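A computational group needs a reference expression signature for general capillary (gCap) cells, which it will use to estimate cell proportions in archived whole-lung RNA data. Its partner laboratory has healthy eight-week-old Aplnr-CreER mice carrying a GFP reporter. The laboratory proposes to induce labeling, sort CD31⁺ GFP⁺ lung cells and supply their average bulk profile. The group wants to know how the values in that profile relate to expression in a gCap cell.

The telling detail is that Aplnr-driven GFP is the only thing distinguishing gCap cells from other endothelium in this sort. The driver also marks some artery and vein cells, whose genes would enter the signature.

Let a and v be the fractions of sample RNA from arterial and venous cells. If a gene's expression is G in gCap cells, A in arterial cells and V in venous cells, the bulk value is

B = (1 − a − v)G + aA + vV.

The error is therefore

B − G = a(A − G) + v(V − G).

About 4% of labeled cells in tissue lie in arteries and veins, but we cannot simply set a + v to 0.04. Imaging may miss the smallest vessels, and the composition after sorting is unmeasured.

For a shared gene such as Gpihbp1, venules contribute signal just as capillaries do, so a high B cannot establish purity. For a vein-restricted gene, B is approximately vV, and the entire signal is wrongly assigned to gCap cells. That also supplies a test. If V is similar across fractions, then

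B(refined) / B(parent) ≈ v(refined) / v(parent).

The same reasoning holds for arteries, and the procedure follows.

1. Define the parent as live, single CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ cells.
2. Try lowering v by rejecting CD157⁺ cells.
3. Try lowering a and the remaining v by requiring high Kit.
4. Place these unvalidated gates with fluorescence-minus-one controls, and collect parent, refined and rejected fractions.
5. Calculate the ratio for venous Slc6a2 and Amigo2 and arterial Gja5, confirming that Aplnr persists. Bst1, which encodes CD157, cannot validate the gate because selecting on it changes V.
6. Tighten until the ratios plateau or yield becomes limiting.

These ratios give relative depletion, so counting the remaining contaminants takes a single-cell pilot. If depletion fails, label the reference gCap-enriched or build it from computationally identified gCap cells.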